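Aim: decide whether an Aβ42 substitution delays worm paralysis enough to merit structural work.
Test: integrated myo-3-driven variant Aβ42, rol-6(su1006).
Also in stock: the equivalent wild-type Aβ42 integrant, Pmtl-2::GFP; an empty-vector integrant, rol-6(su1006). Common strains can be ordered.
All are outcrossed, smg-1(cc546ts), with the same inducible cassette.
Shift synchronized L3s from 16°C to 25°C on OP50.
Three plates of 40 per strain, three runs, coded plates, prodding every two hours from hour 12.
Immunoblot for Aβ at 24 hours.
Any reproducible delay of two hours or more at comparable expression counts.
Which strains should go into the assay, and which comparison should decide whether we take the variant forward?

After the shift to 25°C, each larva loses effective smg-1 surveillance, stabilizes the transgene message and begins accumulating Aβ in body-wall muscle. From hour 12, it is prodded and judged by how it moves. A variant animal carries rol-6, so its helically twisted cuticle makes it roll and circle. An animal from the stocked wild-type Aβ strain carries an intestinal GFP marker and crawls sinusoidally.

As their muscles weaken, these animals need not fail the prod test at the same degree of damage. A roller may stop making progress earlier, or keep twisting enough to be scored as moving. The size and direction of that bias are unknown, but the threshold is only one scoring interval, so it could create or conceal a qualifying delay. Coding the plates cannot help, because the gait identifies the strain.

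The empty-vector roller shows whether the marker and temperature cause paralysis on their own. It cannot show how rolling alters the timing of Aβ paralysis, since it should remain mobile throughout, and so it supplies no correction. Outcrossing and the shared cassette and smg-1 allele address background and induction, while three runs address chance variation, but a marker effect would recur in every run.

The direct remedy is a wild-type Aβ42 reference that also rolls. CL4176 is a commonly available strain with myo-3-driven Aβ42, rol-6(su1006) and smg-1(cc546ts), and obtaining it costs little beside misdirected structural work. Being a separate integrant, it may express a different amount, which the planned immunoblot will assess. If the variant has clearly less Aβ, a delay cannot be credited to lower intrinsic toxicity and should not count.

Order CL4176, outcross it like the others, and assay it alongside the variant and the empty-vector roller, leaving out the GFP strain. Take the variant forward if it paralyses reproducibly at least two hours later than CL4176 at comparable Aβ levels, with the empty-vector animals still moving.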